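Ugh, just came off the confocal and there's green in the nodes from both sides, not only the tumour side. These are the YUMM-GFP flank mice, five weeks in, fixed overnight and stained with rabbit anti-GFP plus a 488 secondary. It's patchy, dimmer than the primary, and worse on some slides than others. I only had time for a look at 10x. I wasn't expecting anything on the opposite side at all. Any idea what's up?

My bet is autofluorescence, especially with overnight fixation and a 488 readout. Real spread to the opposite side is possible, but dim patches that vary by slide point to background. In order, I'd consider these:

1. Node macrophages and fixative both glow green. Revisit your slides at 40x or 63x and check an unused red channel, since granules that glow in both are usually autofluorescence. Switch to a 647 secondary, try TrueBlack, and shorten future fixation to 4 to 6 hours in fresh 4% PFA.
2. The antibodies may be sticking, particularly if sections dried. Use a highly cross-adsorbed secondary, block with 5 to 10% serum from its host species, spin it before use and titrate the primary.
3. It could be real GFP held by host cells. Look for puncta in CD68-positive macrophages or follicular webs on CD21/35-positive cells, though this should favour the draining side.
4. Metastasis should show nucleated cells filled with GFP, often clustered under the capsule. SOX10 helps if your primary is positive.

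Next run, include an unstained section, a secondary-only section and a fully stained node from a mouse without GFP, all at identical settings. Signal in the first means autofluorescence, while extra signal in the second or third implicates the secondary or primary, respectively. If it's still ambiguous, run GFP qPCR on DNA from spare nodes.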